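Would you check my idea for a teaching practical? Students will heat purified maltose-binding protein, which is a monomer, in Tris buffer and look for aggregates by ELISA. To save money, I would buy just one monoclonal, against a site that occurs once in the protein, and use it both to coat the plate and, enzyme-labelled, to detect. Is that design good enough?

Yes, it is. One antibody used twice can give misleadingly high controls when the sample is plasma and the target is normally oligomeric, as p53 is. Your students will have a purified monomer in buffer, so that concern does not apply. Capture uses up a single molecule's only site, and detection therefore requires molecules that have stuck together. Have each group run a buffer blank, an aggregated positive control, and heated and unheated protein at equal concentrations. Buy the one antibody, and treat a reproducible rise above the unheated sample as aggregation.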